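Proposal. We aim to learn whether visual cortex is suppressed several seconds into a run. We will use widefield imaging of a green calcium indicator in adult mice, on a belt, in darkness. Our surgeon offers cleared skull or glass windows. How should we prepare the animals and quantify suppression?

Review. Your trigger may change the sample's optics as well as the target, and a starting baseline cannot capture that. In silk and tissue-matrix gels, the crosslinking reagents dim the matrix's own glow, possibly by oxidation, so crosslinking reads low. Here running redistributes light-absorbing blood, and the resulting dimming could pass for suppression.

Through cleared skull, calcium-insensitive GFP can show a fast rise and slow decline at running onset, which 405 nm correction is not guaranteed to remove. Choose glass, which largely eliminates the rise. Because it leaves the decline you care about, also prepare GFP-only mice with the same windows, expression pattern and optics. Process both groups identically, compare at similar speeds, and report suppression only where the indicator falls clearly further than GFP.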